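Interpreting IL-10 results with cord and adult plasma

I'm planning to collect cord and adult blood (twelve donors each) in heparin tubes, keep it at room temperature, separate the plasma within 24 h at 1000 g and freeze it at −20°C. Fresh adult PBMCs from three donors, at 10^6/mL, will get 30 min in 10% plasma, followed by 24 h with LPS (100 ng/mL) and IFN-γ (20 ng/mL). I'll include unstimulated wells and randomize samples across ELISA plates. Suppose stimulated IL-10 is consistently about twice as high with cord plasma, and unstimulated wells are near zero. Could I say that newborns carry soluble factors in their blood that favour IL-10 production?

Let's start with what differs between our wells. The responder cells, stimulus and anticoagulant are shared, so the twofold difference comes from the plasma. Could we simply be measuring IL-10 that came in with it? The near-zero unstimulated wells rule that out, and also argue against substantial endotoxin contamination. Whatever is there modifies the response to stimulation.

Next we should ask whether it was in the baby or appeared in the tube. During a day at room temperature, leukocytes and platelets release mediators, some red cells lyse, and labile factors decay. Cord blood has more cells, so equal waiting needn't produce equal changes, and our unstimulated wells wouldn't reveal something that only acts alongside LPS. But to explain the whole result, storage would have to affect cord blood much more than adult blood, survive tenfold dilution, and double IL-10 against a strong stimulus, consistently across donors. With waits that vary, we would expect such an effect to track the delay. Storage could shift the size of the difference, but it is a less likely source than the substantial hormonal and protein differences that newborn plasma already has.

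We might also wonder about platelets left after 1000 g, which would release their contents on freezing. However, cord and adult platelet counts are broadly similar and both get the same spin, so this should mostly add a shared background.

So yes, we can reasonably say that cord plasma contains soluble factors that favour IL-10 production by adult PBMCs stimulated with LPS and IFN-γ, relative to adult plasma. We should keep the delays comparable between groups, record them and report them. The comparison doesn't tell us whether newborns have more of an enhancer or less of an inhibitor, or how much IL-10 their own cells make in vivo.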